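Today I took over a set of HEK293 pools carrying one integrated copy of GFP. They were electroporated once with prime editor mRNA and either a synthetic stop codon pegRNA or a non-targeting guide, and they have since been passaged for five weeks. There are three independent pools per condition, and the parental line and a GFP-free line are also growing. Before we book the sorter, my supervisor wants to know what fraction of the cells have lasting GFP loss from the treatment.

The usual approach is to compare fluorescence with the non-targeting control, and its weakness is that it can overstate editing in freshly transfected cells. While a nickase is being directed to a reporter, protein can fall without any edit or any drop in mRNA. At two or three days, I would want the same pegRNA with a nickase lacking reverse transcriptase to measure that background.

These pools, however, received a single dose of RNA five weeks ago. The RNA and the editor made from it have long since been degraded and diluted, and there was no editor DNA to integrate. Nothing is targeting GFP now, so a nickase group would have no ongoing suppression to measure. The ordinary comparison will do.

1. I will run all six pools, the parental line and the GFP-free line in one session with the same cytometer settings.
2. I will gate on live single cells and set the negative gate with the GFP-free line, checking that parental cells separate clearly from it.
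3. I will record the negative fraction as T for each treated pool and C for its non-targeting partner. The control accounts for cells that have silenced the reporter on their own.
4. I will calculate the fraction that lost GFP through treatment as (T − C)/(1 − C). With one reporter copy per cell, each dark cell represents one inactive copy.
5. I will report the mean and spread of the three replicates, and use T to work out how many cells to bring to the sorter.

That answers the question about lasting loss. Any clones we keep will get routine genotyping, since an indel can darken a cell as well as the intended stop codon can. I can book the cytometer for this afternoon.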